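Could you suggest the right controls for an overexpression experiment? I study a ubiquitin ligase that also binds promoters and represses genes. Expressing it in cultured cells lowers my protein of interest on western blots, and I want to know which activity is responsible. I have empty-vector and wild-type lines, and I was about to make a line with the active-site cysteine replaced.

Replacing that cysteine can also abolish repression, making transcriptional control look like degradation. Instead, fuse a nuclear export signal to the intact enzyme. Verify nuclear depletion, match wild-type expression to the fusion, and measure target mRNA and protein in all three lines.

If the fusion loses mRNA repression but still lowers the protein, a cytoplasmic mechanism, probably degradation, is sufficient. If both recover, repression is favored. Support for this approach is limited to parkin, and export also removes nuclear degradation, so check your conclusion with half-life and promoter assays.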